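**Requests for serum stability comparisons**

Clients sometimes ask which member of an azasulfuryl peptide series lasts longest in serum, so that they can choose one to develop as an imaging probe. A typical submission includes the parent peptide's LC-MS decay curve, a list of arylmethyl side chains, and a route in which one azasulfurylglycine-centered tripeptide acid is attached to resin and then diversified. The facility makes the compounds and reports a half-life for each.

Routine fragment coupling can spoil this comparison by yielding mainly chains that received only the fragment's N-terminal residue. Prevent this before making any assay samples.

1. Start with the Alloc-terminated tripeptide tert-butyl ester, because Alloc outlasts piperidine and alkylation.
2. **Block the sulfonyl-bound hydrazide nitrogen with Fmoc**, because leaving it unsubstituted permits fragmentation. Use 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane (0 °C for 1 hour, then room temperature for 18), and purify.
3. Unmask the acid for coupling with 1:1 TFA/dichloromethane (1.5 hours).
4. Combine resin with acid, diisopropylcarbodiimide and HOBt (1.25 equivalents each, DMF, 18 hours). Cap with acetic anhydride now, while the nitrogen cannot react.
5. Expose the alkylation site with 20% piperidine in DMF (twice, 30 minutes), then add bromide and 40% aqueous tetraethylammonium hydroxide (3 equivalents each, DMF, 18 hours).
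6. Verify masses by LC-MS after coupling and alkylation, before finishing the peptides. Kaiser tests miss deletions, and support for this procedure comes from one peptide family.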